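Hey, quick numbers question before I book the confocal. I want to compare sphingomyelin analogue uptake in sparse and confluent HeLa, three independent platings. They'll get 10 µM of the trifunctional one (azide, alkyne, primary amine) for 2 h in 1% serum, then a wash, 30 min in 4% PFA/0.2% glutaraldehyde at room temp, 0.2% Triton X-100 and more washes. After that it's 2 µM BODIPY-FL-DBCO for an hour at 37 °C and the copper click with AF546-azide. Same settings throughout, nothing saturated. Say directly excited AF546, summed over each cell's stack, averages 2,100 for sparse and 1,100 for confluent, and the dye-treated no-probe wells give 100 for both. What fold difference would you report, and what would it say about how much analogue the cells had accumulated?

Taking off the background leaves 2,000 for sparse and 1,000 for confluent, so the question is whether anything between loading and imaging treats those cells unequally.

The obvious place to lose a lipid is the Triton step. Ordinary sphingomyelin has no amine for aldehydes to capture, but your analogue does, and 30 minutes in PFA with glutaraldehyde should tether it to neighbouring proteins before the detergent arrives. Some will wash out, but a shared fractional loss cancels. Retention would have to be halved specifically in confluent cells to create your result, which is unlikely with identical fixation.

The cells can also metabolise the probe. If the alkyne is on the headgroup, sphingomyelinase removes your AF546 handle and leaves an azide-bearing ceramide, so this channel counts analogue that still has its headgroup. To explain the whole gap, confluent cells would have to cleave at least half their probe even if sparse cells cleaved none. Some turnover is likely, but that large a difference seems improbable in unstimulated HeLa during two hours of continuous loading.

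At the microscope, FRET could seem a complication, but it takes energy from BODIPY, and you are exciting AF546 directly at a wavelength BODIPY-FL barely absorbs. With matched click conditions and no saturation, your signal should track the amount of retained alkyne.

I'd report (2,100 − 100)/(1,100 − 100) = 2.0-fold, calculating the ratio within each plating. Sparse cells had accumulated about twice as much analogue per cell at two hours. Call it cell-associated analogue, since the stack sum includes both surface and internal probe and reflects whatever advantage sparse cells get from their larger exposed area. Go ahead and book the confocal.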